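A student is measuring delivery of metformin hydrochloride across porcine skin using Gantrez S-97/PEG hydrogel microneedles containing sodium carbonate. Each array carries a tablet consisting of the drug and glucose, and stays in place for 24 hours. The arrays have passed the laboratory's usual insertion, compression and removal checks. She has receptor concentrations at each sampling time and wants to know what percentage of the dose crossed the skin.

**1. When would routine mechanical checks be a poor guide to these needles?**

They can mislead when the reservoir is rich in hydroxypropyl-β-cyclodextrin. Limited evidence indicates that such tablets can cause this gel to shed tips during a day in skin, however strong it was when dry. That situation calls for testing gel and reservoir together against a glucose control, with citric-acid-crosslinked PVA/PVP as the preferred starting material.

**2. Does she have reason to change her hydrogel or add that comparison?**

She does not. Her tablets hold only glucose and a freely soluble drug, so no cyclodextrin reaches the needles. She can keep the arrays, rely on her usual checks and analyse the concentrations normally.

**3. How should she calculate delivery?**

She should multiply the final receptor concentration by the receptor volume, then add the drug withdrawn in all earlier samples. Each withdrawn amount is that sample's concentration times its volume. The percentage delivered is 100 × cumulative amount / tablet dose. She should calculate this for each cell and report the mean and spread.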